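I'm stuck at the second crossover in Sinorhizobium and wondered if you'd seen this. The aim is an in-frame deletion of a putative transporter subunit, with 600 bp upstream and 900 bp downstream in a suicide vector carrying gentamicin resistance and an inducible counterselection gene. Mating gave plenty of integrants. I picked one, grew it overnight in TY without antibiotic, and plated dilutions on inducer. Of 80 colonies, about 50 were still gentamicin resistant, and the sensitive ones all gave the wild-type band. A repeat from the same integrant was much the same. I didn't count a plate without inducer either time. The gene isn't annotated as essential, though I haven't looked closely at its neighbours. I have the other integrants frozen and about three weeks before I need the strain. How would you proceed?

Go back to the frozen integrants and resolve several in parallel, favouring those that entered through the 600 bp arm. Excision through the longer arm then gives the deletion, whereas your clone may be entering and leaving on the same side.

- Type about a dozen by PCR, pairing an outside primer with one beyond the deletion junction, and take two of each orientation. Sequence the plasmid's arms too, since a faulty arm could explain this.
- Grow without gentamicin and plate with and without inducer. Your resistant colonies are probably escapers or reflect weak killing, so favour clones giving around 1,000-fold killing, and use fresh inducer if none does.
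- Patch 100 colonies and PCR only the sensitive ones. Wait two or three extra days and include small colonies, which may be your mutants.

Arm length alone is a thin explanation for roughly 60 wild types, so the deletion may also hurt growth. Check the neighbours today for overlapping genes and clues to the substrate, and supplement the medium if one suggests itself.

Start cloning a complementing copy now. If both orientations return only wild type next week, resolve with that plasmid present. Getting deletions only then points to a growth requirement. If a marked mutant would do, a resistance cassette between the arms lets you select the replacement directly, though it risks polarity.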